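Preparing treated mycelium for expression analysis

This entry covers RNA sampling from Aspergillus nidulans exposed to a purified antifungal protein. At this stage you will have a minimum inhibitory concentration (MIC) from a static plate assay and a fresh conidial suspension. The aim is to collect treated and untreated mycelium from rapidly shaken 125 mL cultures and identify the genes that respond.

Plate MICs can greatly overstate what shaken cultures tolerate from inoculation. Roughly MIC/60 may prevent growth, and MIC/130 may cost about 95% of it, despite richer medium and more spores.

1. For acute responses, treat pregrown mycelium for one to three hours, because the biomass then already exists.
2. For continuous exposure, test twofold dilutions from MIC/16 to MIC/1,000 and a control under final flask conditions, because evidence is too thin for a conversion factor.
3. Weigh the harvests and choose reproducible partial inhibition. If nothing grows, dilute further, since extra flasks cannot help.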